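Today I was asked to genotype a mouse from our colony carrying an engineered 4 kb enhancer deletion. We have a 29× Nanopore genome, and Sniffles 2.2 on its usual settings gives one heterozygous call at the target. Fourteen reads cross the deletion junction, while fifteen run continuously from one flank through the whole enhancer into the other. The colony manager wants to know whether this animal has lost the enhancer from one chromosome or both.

Could the other chromosome have lost the enhancer through some bigger deletion that never reached the call file? That can happen when an event exceeds 50 kb and uneven coverage makes it fail the Sniffles depth test. I would worry if my only evidence for an intact allele were the absence of a second call.

But I have fifteen reads containing the whole enhancer joined to both its normal flanks. A chromosome missing this region could not have produced them. With fourteen junction reads alongside, I am seeing both alleles directly, in the balance expected of a heterozygote. Loosening the coverage filters would add nothing to this question.

I'll finish in the usual way. I'll make sure that both sets of reads map uniquely, compare the junction with the one recorded for the strain, and match the sample identifier to the ear tag. Then I'll enter the mouse as heterozygous for the enhancer deletion and send the manager the coordinates and read counts.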